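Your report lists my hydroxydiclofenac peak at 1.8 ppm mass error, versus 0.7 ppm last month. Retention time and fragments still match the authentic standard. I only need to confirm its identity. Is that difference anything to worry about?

No, that's nothing to worry about. Both values are well within the usual 5 ppm tolerance, and at about m/z 312 the difference is only 0.3 mDa, which is ordinary variation from calibration and signal intensity.

With accurate mass, retention time and fragments all matching the authentic standard, you can report the identity as confirmed. There's no need to rerun it.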